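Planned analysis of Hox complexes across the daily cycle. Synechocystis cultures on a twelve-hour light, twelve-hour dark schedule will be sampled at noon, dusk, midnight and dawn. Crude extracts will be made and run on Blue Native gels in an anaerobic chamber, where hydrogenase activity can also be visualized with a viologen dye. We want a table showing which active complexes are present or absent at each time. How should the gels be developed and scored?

The table will be scored under pure hydrogen. Developing everything in the chamber with benzyl viologen risks a false row of absences, as the major 210 kDa Hox form does not appear with that dye at a typical chamber level of 3.6% H2.

Extracts will remain anoxic, and gels will be run with 1 mM DTT. Each time point will be loaded equally on three panels, with a hox deletion extract to identify genuine Hox bands.

Panel A will receive 1 mM methyl viologen under 100% H2 to display the major forms. Panel B will receive 1 mM benzyl viologen under 100% H2, which picks up faint forms as well. Both vessels will be sealed and flushed at a safely vented station.

Panel C will receive 1 mM benzyl viologen under chamber gas for as long as B. After imaging, it will be left longer and finally transferred to 100% H2, separating slow bands from those that require richer gas.

We will enter a form as undetected only when both A and B lack it.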